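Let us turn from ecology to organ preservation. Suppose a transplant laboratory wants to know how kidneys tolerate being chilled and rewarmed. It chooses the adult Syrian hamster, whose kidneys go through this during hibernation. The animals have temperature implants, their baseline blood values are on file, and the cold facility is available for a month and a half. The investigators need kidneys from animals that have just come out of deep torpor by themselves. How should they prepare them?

You might suggest an artificial winter and a full larder. But this species hibernates facultatively, and with plenty to eat it delays for some three months. Make food scarce after acclimation, and the total wait falls to about one.

First come three weeks of single housing at 5 °C, with eight-hour days and normal meals. Rushing this seems to undermine repeated rewarming. Aim for 115–135 g, then take away hoards and serve 10 g on day 21, 5 g on day 22 and 3 g each day afterward. Water is never withheld. Look for torpor around day 31.

Animals can die, so you need specific approval, temperatures at least every 90 minutes, daily breathing checks, and weight-loss and bout-length limits for rescue. If you cannot detect breathing, summon the vet immediately.

Remember that these numbers come from one laboratory and are not established for other species. Even the food, chow or sunflower seeds, is uncertain, so pilot one. And if underfeeding would confound your kidney measurements, you must take the slower road.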